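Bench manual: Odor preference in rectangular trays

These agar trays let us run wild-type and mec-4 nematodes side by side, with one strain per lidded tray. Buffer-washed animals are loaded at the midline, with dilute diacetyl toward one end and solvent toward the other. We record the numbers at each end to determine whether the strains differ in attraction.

1. Withhold odorant until both strains have dispersed, normally 15 minutes after loading. Washed mec-4 animals clump and would otherwise miss the early gradient, even if you discarded midline counts. Inspect the trays, since this timing is untested in them.
2. Apply diacetyl and solvent on one schedule to equalize exposure.
3. Follow with azide at both spots after 5 minutes, so nothing gets trapped before odor arrives.
4. Allow all trays the same time, over 2 hours, for slow crawlers to finish.
5. Report (odor − control)/(odor + control) using only animals immobilized at the spots, so nonarrivals cannot dilute the score.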